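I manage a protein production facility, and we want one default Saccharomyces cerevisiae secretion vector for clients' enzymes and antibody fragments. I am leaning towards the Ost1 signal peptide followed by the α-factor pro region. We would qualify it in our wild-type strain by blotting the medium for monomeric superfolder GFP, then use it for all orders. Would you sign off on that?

I would change it, because a visible band would approve a leader that is not even the best for your test protein. This yeast secretes more of that GFP with Ost1 alone. The pro region's chief contribution behind the α-factor signal is entry into the endoplasmic reticulum, and Ost1 achieves that unaided, presumably by feeding the chain in as it is translated.

Nor can GFP choose for your clients. The winner changes from one laboratory or protein to another, so make comparison part of the service.

1. Prepare one backbone in three versions: Ost1 only, Ost1 plus pro, and the complete α-factor leader.
2. For each target, grow a few clones of each with equal copy number.
3. Blot supernatants and pellets for abundance and size. Add mass spectrometry when clients need an exact N-terminus.
4. Where processing is incomplete, turn first to Ost1 only, which requires neither Kex2 nor Ste13.
5. Where output stays low and microscopy shows vacuolar product, try a vps10-104 host, which lacks domain 1 of that sorting receptor.

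Adopt the three-vector set, and fill each order with the version yielding the most properly processed protein.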